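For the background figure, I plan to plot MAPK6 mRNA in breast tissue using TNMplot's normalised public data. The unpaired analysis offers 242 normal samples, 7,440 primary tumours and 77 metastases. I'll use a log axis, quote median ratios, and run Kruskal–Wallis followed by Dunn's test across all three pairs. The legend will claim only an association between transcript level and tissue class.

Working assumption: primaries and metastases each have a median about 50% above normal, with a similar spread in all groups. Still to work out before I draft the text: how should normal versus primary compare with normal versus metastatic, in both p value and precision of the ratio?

I expect the smaller group in each pair to limit precision. On a log scale, the standard error scales with the square root of the summed reciprocal sample sizes. That gives 0.065 for 242 versus 7,440, and 0.131 for 242 versus 77. Having almost a hundred times more primaries than metastases therefore buys only twice the precision, because the normals supply 97% of the variance in the first comparison.

Could 77 metastases be too few to show the shift? A 50% rise is 0.585 log2 units. If I assume roughly normal log values with a standard deviation of 1, the expected Dunn z values are about 8.5 and 4.2. The spread would have to approach twice my assumption before the metastatic comparison became borderline after adjustment.

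I also wonder whether the primaries distort Dunn's test by dominating the pooled ranks. They do set the ranking scale, but both tumour groups have the same assumed distribution, so each sits equally far above normal in mean rank.

I would therefore expect both ratios near 1.5, with normal versus primary having a much smaller p value and an interval about half as wide on the log axis. Rough values are p around 10⁻¹⁶ with a 95% interval of 1.34–1.68 for primaries, and p around 10⁻⁴ with 1.2–1.9 for metastases, depending strongly on the actual spread. Primary versus metastatic should be nonsignificant. The difference in p values reflects sample size and does not imply weaker elevation in metastases.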